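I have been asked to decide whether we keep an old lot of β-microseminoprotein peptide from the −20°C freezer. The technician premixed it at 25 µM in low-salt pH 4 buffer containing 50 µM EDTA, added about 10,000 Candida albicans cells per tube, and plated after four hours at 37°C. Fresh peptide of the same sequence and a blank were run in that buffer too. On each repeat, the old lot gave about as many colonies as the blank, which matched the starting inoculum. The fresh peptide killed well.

The natural first move is to compare the old lot with the blank and discard it if there is no killing. Is there any reason to distrust that here?

It misleads when stored β-microseminoprotein peptide is assayed without a chelator. Trace calcium probably binds the peptide and blocks killing, even at pH 4, so usable material looks dead until EDTA is added. But this lot was premixed with 50 µM EDTA, a twofold molar excess, so calcium masking has already been dealt with. The blank contained the same EDTA and the cells survived it. Fresh peptide killed in that buffer, which confirms the dose and timing, and the failure was repeatable.

The ordinary reading therefore stands, and I need no extra tubes. I will calculate percent killing as 100 × (1 − peptide colonies / blank colonies) for both lots, record the old one as inactive, and discard it. These counts do not tell me why it failed, but I do not need to know that to order a replacement.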